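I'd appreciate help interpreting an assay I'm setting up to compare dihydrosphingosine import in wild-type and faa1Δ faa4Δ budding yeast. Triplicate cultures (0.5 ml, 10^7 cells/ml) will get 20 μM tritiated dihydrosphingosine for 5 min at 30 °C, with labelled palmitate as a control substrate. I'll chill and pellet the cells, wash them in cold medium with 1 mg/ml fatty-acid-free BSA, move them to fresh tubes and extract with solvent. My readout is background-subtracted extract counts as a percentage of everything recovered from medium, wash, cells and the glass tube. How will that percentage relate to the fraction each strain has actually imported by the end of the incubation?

The detail that matters is the albumin in your wash. Dihydrosphingosine sticks to surfaces, and any left on the outside of cells would count as imported, making a poor importer look more like wild type. For that to distort the comparison, a substantial amount would have to resist back-extraction. However, a single-chain lipid exchanges readily onto fatty-acid-free BSA, and 1 mg/ml is roughly 15 μM protein, ample for the loosely bound remainder once the labelled medium is gone. Chilling slows further transport, and changing tubes keeps label on the original glass out of your extract. Any surface residue should be small and similar in both strains.

Your percentage should therefore be a good estimate of the fraction each strain has imported and retained at five minutes, including label already converted to other lipids. Counting the medium, wash and glass also keeps adsorption losses from skewing the denominator. You supply 10 nmol, so each 1% represents about 100 pmol per 5 × 10^6 cells, and you can compare the strains directly.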